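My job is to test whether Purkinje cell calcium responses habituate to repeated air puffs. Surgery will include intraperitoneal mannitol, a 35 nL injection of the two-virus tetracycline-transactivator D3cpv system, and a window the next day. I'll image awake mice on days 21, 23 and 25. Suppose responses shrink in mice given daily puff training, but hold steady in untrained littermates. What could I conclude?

Varying anaesthetic depth would be the obvious objection, but these mice are awake. What catches my eye is a fading signal after weeks of exposure, since cells that are gradually being injured can imitate adaptation. For that to happen, recording has to run past what they tolerate.

It would with cerebellar interneurons expressing D3cpv directly from the synapsin promoter. They are bright by days 3–4 and last only until about day 6, or day 12 with mannitol, so a three-week wait misses them.

But the deadline belongs to the cell type and expression system. Purkinje cells with this amplified system and mannitol remain usable for about six weeks, and I finish more than two weeks short of that. I'll keep days 21, 23 and 25, compare the groups with mice as replicates, and read a decline confined to trained animals as habituation.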